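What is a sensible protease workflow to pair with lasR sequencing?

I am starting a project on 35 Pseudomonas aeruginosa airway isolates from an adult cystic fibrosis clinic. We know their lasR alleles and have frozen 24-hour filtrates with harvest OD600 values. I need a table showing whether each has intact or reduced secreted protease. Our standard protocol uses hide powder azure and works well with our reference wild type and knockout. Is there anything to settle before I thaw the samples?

Base your calls on casein and elastin together. Hide powder can miss protease loss in clinical lasR mutants while performing perfectly with reference strains, which would put false genotype mismatches in your table.

Thaw once and dilute to a shared OD600 equivalent. Load 30 µL per 6 mm disk on skim milk agar, leave for 16 hours at 37°C, and subtract the disk from the zone diameter. Separately, combine 100 µL with 10 mg of Elastin-Congo Red in 900 µL of buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5). Shake for 6–18 hours at 37°C, pellet, and take the blanked A495.

Include medium, heated filtrate, wild-type dilutions for calibration, and matched parent and mutant controls, ideally some clinical. There is no universal cutoff, so place yours between the control groups while blind to alleles. Isolates retaining both activities are intact, and those low on both are reduced, even with normal hide digestion. Rerun anything ambiguous.

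These assays have been compared in few backgrounds. Check surviving mismatches for metallic sheen and low 3-oxo-C12-homoserine lactone, and report those that hold up.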